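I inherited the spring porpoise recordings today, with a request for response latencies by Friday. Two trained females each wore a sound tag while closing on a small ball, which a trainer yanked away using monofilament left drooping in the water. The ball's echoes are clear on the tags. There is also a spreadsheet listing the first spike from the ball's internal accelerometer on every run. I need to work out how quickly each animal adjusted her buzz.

Those spike times are tempting, but what could she hear then? The drooping line has to straighten and swivel the ball first, and a swivelling sphere returns nearly the same echo. That could add around 100 ms, as much as the reaction itself.

So I will line up each click's echoes in an echogram and follow the ball's range. My zero is the tip of the V, where closing becomes receding. I will check that the echo's strength and slope barely change just after the spike. The accelerometer will tell me how hard each yank was.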